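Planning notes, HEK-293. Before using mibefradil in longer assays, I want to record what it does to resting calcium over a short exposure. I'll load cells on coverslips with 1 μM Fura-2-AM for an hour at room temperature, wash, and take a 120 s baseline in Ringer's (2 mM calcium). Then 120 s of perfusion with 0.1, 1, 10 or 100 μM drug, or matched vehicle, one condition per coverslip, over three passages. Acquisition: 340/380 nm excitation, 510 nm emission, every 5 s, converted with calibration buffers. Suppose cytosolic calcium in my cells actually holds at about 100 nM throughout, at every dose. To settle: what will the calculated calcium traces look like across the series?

The ratio should follow calcium unless the drug adds or absorbs light. Could 100 μM mibefradil fluoresce enough to shift it? That would require appreciable absorption at 340 or 380 nm, but its benzimidazole and fluorinated benzene rings are not conjugated with each other and absorb mainly below 300 nm. It should contribute essentially nothing at 510 nm with these excitation wavelengths. Ratioing also largely cancels loading differences and the slight dye loss over four minutes, and 100 nM is well within Fura-2's range.

The calculated traces will stay flat at about 100 nM through baseline and perfusion, with all four doses overlapping vehicle apart from ordinary noise and small differences between coverslips.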